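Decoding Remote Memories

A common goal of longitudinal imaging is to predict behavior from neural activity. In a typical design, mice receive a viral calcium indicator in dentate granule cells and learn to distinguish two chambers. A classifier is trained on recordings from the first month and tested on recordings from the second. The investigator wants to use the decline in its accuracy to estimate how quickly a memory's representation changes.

A hasty estimate could count developing epilepsy as memory drift. GCaMP6s and jGCaMP8s appeal because they supply more events for decoding, but strong granule cell expression can cause generalized seizures, typically six to eight weeks after injection. Put that risk ahead of sensitivity: choose GCaMP6f, and use the lowest dose that works in a full-length pilot with implants. Because the evidence is limited and no sensor is proven harmless, verify the preparation with weekly day-long EEG, EMG and video. Report animals with seizures and fit their decoders separately.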